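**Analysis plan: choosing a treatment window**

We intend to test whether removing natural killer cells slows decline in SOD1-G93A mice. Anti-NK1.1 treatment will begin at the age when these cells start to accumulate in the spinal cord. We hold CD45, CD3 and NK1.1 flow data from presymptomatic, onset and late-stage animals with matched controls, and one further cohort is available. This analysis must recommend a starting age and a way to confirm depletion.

The natural first move is to plot CD45+CD3−NK1.1+ counts by age and treat where the curve rises. However, that curve may track myeloid activation. Once these mice are symptomatic, microglia and CD45-high F4/80+ cells can display NK1.1, and increased microglial Klrb1c transcript argues that the expression is genuine. Even a reproducible, Fc-blocked rise cannot show that innate lymphoid cells of any kind have increased.

We will use the remaining cohort as follows.

1. Stain each age group for viability, CD45, CD3, NK1.1, CX3CR1, CD11b, F4/80, NKp46, CD49b and CD49a, adding counting beads.
2. Establish lineage before examining NK1.1, since this step matters most. Define CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidate lymphocytes.
3. Inspect F4/80 in both CD45-high gates and treat positive cells as myeloid. Retain CD11b+ lymphocytes, which include mature NK cells.
4. Set a separate NK1.1 background for every compartment.
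5. Define NK cells as nonmyeloid CD3−NK1.1+NKp46+CD49b+. Tally CD49a+ type 1 innate lymphoid cells and CD3+NK1.1+ presumptive NKT cells apart.
6. For each compartment, calculate N = total cells × NK1.1+ fraction. Its share of the rise is (N in disease − N in controls) divided by the sum of those differences across compartments.
7. Backgate the original population onto CD45 versus CX3CR1, and measure Klrb1c in sorted myeloid cells. Published findings conflict and the supporting evidence is thin, so our own animals must settle this.
8. Confirm NK counts in NKp46-stained sections alongside spleen. Include meninges, and note that cells with reduced NKp46 could be missed.

Treatment will start at the earliest age with an NK increase that survives myeloid exclusion and is confirmed in sections. If none qualifies, we will reconsider the experiment's rationale.

Depletion will be verified using NKp46 and CD49b, since the injected antibody can mask NK1.1. We will also monitor myeloid counts. The antibody may affect those cells, so clinical benefit alone would not implicate NK cells.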